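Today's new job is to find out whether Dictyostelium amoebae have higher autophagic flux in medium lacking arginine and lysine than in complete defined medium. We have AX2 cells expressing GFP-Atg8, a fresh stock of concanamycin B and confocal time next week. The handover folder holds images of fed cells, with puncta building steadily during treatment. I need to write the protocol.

The choice that matters most is how long the drug stays on. A steady rise is tempting, but it does not prove that the new spots are autophagosomes. Concanamycin could also cause aggregates or labeling of other membranes, inflating my estimate. An atg1 knockout cannot build autophagosomes, so its response will tell me when to stop.

First, I will express the same GFP-Atg8 in that knockout, in our AX2 background.

Next, both strains get 1 μM concanamycin B or vehicle in both media, with imaging at 30, 60, 90 and 120 minutes. I want roughly 200 cells per group and time, spread over three independent experiments. I must watch survival, since the mutant handles starvation badly. Sister cultures fed FITC-dextran and TRITC-dextran overnight will verify the block, because neutralized compartments regain green fluorescence and look yellow.

For each combination I will work out Δ = λ(drug) − λ(vehicle), with λ being mean puncta per cell. Spots already in the mutant do not disqualify a time point. What matters is whether the drug changes their number.

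The window opens once lysosomes are impaired and AX2 Δ is reliably positive. It closes when mutant Δ moves off zero, or earlier if counts plateau or cells suffer. It may be well under an hour wide, and I cannot assume it is the same during starvation. I will take one time that suits both media, even with neutralization unfinished, and test that exact time. The mutant's confidence interval must rule out a shift that would change my answer. If nothing fits, I will try another dose or inhibitor.

Finally, I will report relative flux as log2[λ(drug)/λ(vehicle)] per experiment, with Δ and both means, since baselines may differ. An EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration, timed likewise, will be my cross-check. This calibration cannot show whether concanamycin itself stimulates genuine autophagy.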